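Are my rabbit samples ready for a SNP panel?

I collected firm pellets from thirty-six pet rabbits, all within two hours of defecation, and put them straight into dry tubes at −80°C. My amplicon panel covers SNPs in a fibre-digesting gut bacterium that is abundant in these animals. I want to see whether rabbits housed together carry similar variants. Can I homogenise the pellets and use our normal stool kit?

Writing these samples off because they were frozen dry would waste a good collection. That worry belongs to genotyping the animal itself, whose cells form a thin coat on the pellet. There, freezing and shaving can lose most loci, and it is worth shaking fresh pellets in lysis buffer and freezing the liquid. Your panel targets an abundant bacterium found throughout the pellet, and prompt freezing is standard for its DNA. Go ahead as planned.

Keep each pellet frozen until processing, homogenise it, and load the mass your kit recommends. Use the same bead-beating and inhibitor-removal steps throughout. Spread households across batches, and include extraction blanks and a few duplicates so that contamination does not pass for sharing.

After sequencing, apply a minimum read depth at each locus and check that duplicates agree. A rabbit may carry several strains, so work with allele frequencies instead of diploid genotype calls. Then compare similarity within and between households, permuting household labels among rabbits to assess the difference.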